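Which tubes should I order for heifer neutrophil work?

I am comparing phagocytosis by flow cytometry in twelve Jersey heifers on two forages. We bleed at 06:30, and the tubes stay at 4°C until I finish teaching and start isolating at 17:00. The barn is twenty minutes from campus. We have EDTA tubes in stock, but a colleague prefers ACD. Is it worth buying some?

Best answer: Spend the money on someone who can start isolation by 09:30, within three hours of your first bleed. ACD buys no extra time over EDTA, because neutrophils undergo apoptosis in either, even at 4°C. Viability holds near 90% for about three hours, slips to roughly 80% by six, and by evening you could be assaying preparations in which around a third of the cells are dying. Send the tubes straight to campus, or sample on a day without teaching. These estimates rest on few animals, so compare immediate and three-hour processing of paired tubes with annexin V and propidium iodide.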